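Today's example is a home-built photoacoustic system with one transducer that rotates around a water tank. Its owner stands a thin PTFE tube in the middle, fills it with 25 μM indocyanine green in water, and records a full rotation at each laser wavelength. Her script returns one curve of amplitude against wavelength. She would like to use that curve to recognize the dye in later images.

Such a curve arises because anything that absorbs the pulse warms and launches sound, whether it is dissolved or stuck to a surface. Now, this dye adsorbs to PTFE, and a thin tube has a great deal of wall for its volume. There the dye appears to aggregate. You might predict a blueshift from dimers in solution, but expect the peak to move about 20 nm redward, toward 800 nm, with the shorter band closer to it in height. Correcting for pulse energy cannot restore an altered dye.

So how do we tell tube from instrument? First, prepare two stable absorbers, copper sulfate and nickel sulfate, at the dye's peak absorbance, and measure all three in cuvettes. Second, scan them together with a water blank, using identical tubes and comparable lighting.

Third, and above all, look at the pictures. If the salts make discs and the dye makes a ring, you have dye on the wall. If all three make rings, question your bandwidth or reconstruction.

Fourth, outline each entire tube and subtract background to get its mean signal, S. Include the wall, because sampling the center misses bound dye without necessarily escaping its blurred signal. Fifth, calculate P(λ) = S(λ) × A_copper(λ) / S_copper(λ), where A is cuvette absorbance.

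Sixth, compare calibrated nickel with its cuvette curve. Why nickel? Because we forced copper to agree. When nickel fits and the dye does not, investigate the dye and its container.

A shifted curve from a ring cannot stand for free or circulating dye. Try different tubing or a serum-like medium, and verify both a filled image and agreement with that same solution in a cuvette. Albumin also moves the peak to about 800 nm, so position alone settles nothing. Finally, aggregation is an inference, and the shift's size rests on limited evidence. Measure it in your own setup.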